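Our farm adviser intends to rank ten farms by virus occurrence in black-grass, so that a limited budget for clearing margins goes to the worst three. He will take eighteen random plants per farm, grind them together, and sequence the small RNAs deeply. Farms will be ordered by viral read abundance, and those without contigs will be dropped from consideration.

This plan can drop the very farm that most needs the money. In grass weeds, a pool can assemble no contigs for a virus although most of its plants are RT-PCR positive. Expect that half or more of the detections could be lost. The remaining order is unreliable too, since similarly infected pools can lie a thousandfold apart in reads. A clear signal from one farm therefore gives no assurance about another.

The essential change comes before grinding: he should reserve tissue, extract each plant separately, and pool aliquots. The ten libraries then provide a shared list of viruses. Every farm's pool gets RT-PCR for every virus listed, with a positive control and an extraction blank. Products need sequencing to exclude host bands, and surprising positives need fresh extractions.

Wherever the pool is RT-PCR positive, he should test all eighteen plants and calculate positives over eighteen, with a binomial interval. He should choose the three farms from those fractions, sampling more plants where wide intervals leave the choice unclear.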